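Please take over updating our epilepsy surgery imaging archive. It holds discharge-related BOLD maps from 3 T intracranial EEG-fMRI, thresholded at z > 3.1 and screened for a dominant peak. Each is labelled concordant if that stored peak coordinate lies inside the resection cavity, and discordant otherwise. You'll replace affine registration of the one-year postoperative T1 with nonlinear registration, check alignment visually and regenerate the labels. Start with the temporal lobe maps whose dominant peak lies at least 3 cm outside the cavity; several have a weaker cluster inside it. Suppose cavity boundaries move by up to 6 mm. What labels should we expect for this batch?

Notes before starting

Each label depends on just two things, a stored peak coordinate and a cavity outline. My update changes the outline. In this batch the peaks start at least 30 mm outside it, so even if the nearest boundary moves the full 6 mm straight towards a peak, 24 mm still separates them. Something else would have to close that gap for a label to flip.

Nonlinear registration can do more than correct postoperative sag. It may shrink or stretch a cavity while trying to match missing tissue to intact brain, particularly beside an enlarged temporal horn. That could matter for peaks near the margin. Here, though, any such distortion is already included in the supposed 6 mm, and a warp five times larger would be a gross failure of the sort the planned visual check should catch.

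The weaker clusters inside the cavity are tempting, since some may mark tissue that really generated discharges. A shifted boundary could change how much of them counts as resected. But the rule ignores overlap and secondary maxima, and registering the postoperative T1 does not recompute any z scores. Those clusters cannot overtake the dominant peak through anything I am doing.

The intracranial electrodes also cause local signal loss at 3 T, on top of the usual dropout near the temporal bone. This might have weakened a true response near the contacts and left a distant one dominant. It bears on what discordance means clinically, but it was fixed in the data at acquisition. The same goes for echo-planar distortion: whatever displacement it caused is already part of the coordinate on file, which I will be reading back unchanged.

So I expect every map in this batch to remain discordant, including those with a weaker cluster inside the resection. Given the stated limit on boundary movement, that is as close to certain as geometry allows. I will run the registration, inspect alignment as assigned and regenerate the labels under the existing definition.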